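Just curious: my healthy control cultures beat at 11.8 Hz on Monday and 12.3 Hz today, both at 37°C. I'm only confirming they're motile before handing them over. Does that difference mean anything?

No, that difference doesn't mean anything. Both readings sit comfortably within the usual range for healthy airway cultures at 37°C, roughly 10 to 15 Hz, and 0.5 Hz is only about a 4% change.

Several ordinary things can move the number by that much:

- Different fields on the same insert often vary by 1 Hz or more.
- A degree or so of difference at the culture surface shifts the frequency, even when the stage reads 37°C.
- A recent wash, feed or knock to the plate can briefly speed up the beat.
- Short recordings have limited frequency resolution. A two-second clip analysed by Fourier transform gives steps of about 0.5 Hz.

For a motility check, it's enough to see widespread beating across a few fields and an intact layer with no medium leaking onto the apical surface. You'd only need to look further if the frequency fell by several hertz under the same conditions, or if large areas that had been moving went still.

Go ahead and hand them over, noting that they're motile at about 12 Hz at 37°C, along with the dates of the last feed and wash.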